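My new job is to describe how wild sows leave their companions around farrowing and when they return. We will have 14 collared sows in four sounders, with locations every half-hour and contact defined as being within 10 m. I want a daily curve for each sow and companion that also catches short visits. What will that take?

Each collar takes occasional snapshots, each several metres off, and visits between them go unseen. I can recover some by fitting a continuous-time correlated random walk per sow and predicting every minute.

However, there is a pig population where doing this reveals more contacting pairs while direct rates fall for about as many pairs as rise. Some lose all contact. In my curves, that would look just like withdrawal to a nest.

So I will keep the raw curves, mark each half-hour positive if any predicted minute is close enough, and list which pairs appear, disappear, rise or fall. For a few close companions that fall, I will match fixes, timestamps, threshold, time tolerance and daily denominator, then see whether each raw contact survives in its window. If almost all survive, scoring or aggregation was responsible and the rescored interpolated curves will serve. If losses remain, I will plot both curves for that pair and give the departure and return dates from each.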